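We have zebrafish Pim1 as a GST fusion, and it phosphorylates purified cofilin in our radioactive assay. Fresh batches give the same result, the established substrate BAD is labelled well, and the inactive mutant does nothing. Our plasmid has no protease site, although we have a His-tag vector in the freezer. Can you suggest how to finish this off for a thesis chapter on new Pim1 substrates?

A GST-kinase preparation can act normally on a familiar substrate yet label another that the untagged enzyme would not. Fresh batches, BAD and your inactive mutant cannot expose that difference.

Move Pim1 into the His vector. Assay both versions on cofilin and BAD together, matching molarity, timing and exposure within the linear range. After subtracting background, compare their cofilin-to-BAD ratios. Agreement supports direct phosphorylation in vitro. If His-Pim1 labels BAD but not cofilin, describe the activity as dependent on the GST preparation, and confirm that with a cleavable construct.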